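Tamoxifen can disappear from a glass tube of liver microsomes even without NADPH, the cofactor needed for its oxidation. This background loss differs between preparations for unexplained reasons, so a borrowed control can invent metabolism. In general, crediting a whole change to one process exaggerates it whenever others contribute unnoticed.

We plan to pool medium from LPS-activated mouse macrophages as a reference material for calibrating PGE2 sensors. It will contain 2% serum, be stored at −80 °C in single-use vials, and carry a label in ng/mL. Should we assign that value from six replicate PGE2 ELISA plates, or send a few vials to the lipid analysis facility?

The label will attribute an entire response from a mixture to one ingredient. Replication reduces scatter but preserves anything else counted with it. The cases match in logic, though not in mechanism:

| Part | Microsomes | Reference pool |
|---|---|---|
| Total | Drug lost | ELISA signal |
| Target | Metabolism | PGE2 |
| Extra | Other losses | Probably related lipids |
| Direct measure | Metabolites | PGE2 by LC-MS/MS |

An inflated label would make accurate sensors seem to under-read. The remedies differ in one respect. Omitting NADPH leaves background loss to be measured, whereas inhibiting cyclooxygenase removes both PGE2 and its relatives.

**What to remember.** In activated macrophage supernatants, a PGE2 ELISA can read notably higher than LC-MS/MS, probably because it detects other cyclooxygenase products. Not every laboratory finds this, so test your pool.

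**What to do.** Choose the facility. Request isotope-dilution LC-MS/MS, with 2–3 ng of PGE2-d4 added per mL before extraction and PGD2 resolved from PGE2. Label the vials with that value. Compare one ELISA run against it, and keep the kit for relative measurements unless they agree.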